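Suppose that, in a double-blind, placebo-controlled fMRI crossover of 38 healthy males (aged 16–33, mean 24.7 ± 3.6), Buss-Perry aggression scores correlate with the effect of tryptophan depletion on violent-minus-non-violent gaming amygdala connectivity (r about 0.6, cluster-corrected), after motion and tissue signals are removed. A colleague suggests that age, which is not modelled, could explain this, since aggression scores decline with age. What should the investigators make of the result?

For age to explain this correlation, it would have to be strongly related both to aggression scores and to the effect of depletion on task-related connectivity. The crossover removes any influence of age on overall connectivity, because each man is compared with himself. Age could still alter the size of his response to depletion, so the useful question is how strong those links would need to be.

The correlation produced by a shared cause alone is the product of its correlations with the two measures. To generate 0.6, age would need to correlate at about 0.77 with each, or even more strongly with one if the other link were weaker.

That is implausible in this sample. With a standard deviation of 3.6 years, roughly two thirds of the participants are between 21 and 28. Self-reported aggression declines gradually across adulthood, and the change over so few years is small beside the differences between men of the same age. As a rough illustration, allow age a correlation of 0.3 in magnitude with both measures, in the directions that favour the colleague's argument. The partial correlation is then (0.60 − 0.09)/(1 − 0.09), or about 0.56. Even raising the link between age and the connectivity effect to 0.5 leaves about 0.54. Adjusting for age would therefore be expected to trim the estimate only slightly.

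The investigators should keep their interpretation, since age is not a credible explanation for an association this large in so narrow an age band. They can report that, in these healthy young males, trait aggression is associated with how tryptophan depletion changes amygdala connectivity during violent compared with non-violent gaming, consistent with serotonergic modulation of this circuit varying with aggressiveness.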